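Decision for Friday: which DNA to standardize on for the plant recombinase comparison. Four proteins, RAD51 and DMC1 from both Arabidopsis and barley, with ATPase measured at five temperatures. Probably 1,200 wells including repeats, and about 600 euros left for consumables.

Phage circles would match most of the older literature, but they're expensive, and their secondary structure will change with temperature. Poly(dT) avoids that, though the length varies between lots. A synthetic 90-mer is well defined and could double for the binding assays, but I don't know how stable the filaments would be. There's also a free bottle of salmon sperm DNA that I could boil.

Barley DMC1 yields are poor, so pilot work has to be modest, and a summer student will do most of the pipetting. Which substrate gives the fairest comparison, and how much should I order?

Use poly(dT), all from one lot. That removes the lot variation, and it stays unstructured across your temperatures. A 90-mer could penalize whichever protein forms less stable filaments, while circles and salmon DNA confound temperature with folding.

Order about 1 mg (roughly 25 to 30 A260 units), checking the quote against your budget. Assuming 50 µL wells at up to 30 µM nucleotides, 1,200 wells consume at most about 0.55 mg. Double the order for 100 µL wells.

That concentration is a tenfold excess of sites for 1 µM protein. Excess phage ssDNA can slow human RAD51 and hide differences between variants, though your proteins on poly(dT) may simply plateau. Compare 3, 10 and 30 µM at both temperature extremes, which takes only twelve wells per protein in duplicate, and choose a concentration where all four are near their maximum. Then freeze single-plate aliquots from one stock, and have your student run all four proteins on every plate.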